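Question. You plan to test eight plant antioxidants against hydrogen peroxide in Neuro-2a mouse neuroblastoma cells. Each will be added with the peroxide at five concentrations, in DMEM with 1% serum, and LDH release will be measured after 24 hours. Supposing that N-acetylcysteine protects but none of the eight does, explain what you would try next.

Model answer. The design varies compound and dose, but holds their surroundings constant. When candidates work best under different conditions, any single condition handicaps some of them. Even in data analysis, keeping only high-activity moments makes a pattern look clearer in recorded neurons than in simple simulations, while random sampling reverses the order.

The fixed choice here is the medium, which could make useful compounds appear inactive. There is a precedent in differentiated human SH-SY5Y cells, where DMEM with 1% serum hides protection by carnosic acid that appears in Neurobasal without pretreatment. N-acetylcysteine works in both and gives no warning. The cause is unknown, and for Neuro-2a this is only a suspicion.

To check it, I would switch half the cultures to serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day before treatment. Using peroxide doses titrated to injure both sets equally, I would retest the eight, alongside 1 mM N-acetylcysteine and 5 µM carnosic acid. Before rejecting any compound, I would test whether its protection differs between media.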